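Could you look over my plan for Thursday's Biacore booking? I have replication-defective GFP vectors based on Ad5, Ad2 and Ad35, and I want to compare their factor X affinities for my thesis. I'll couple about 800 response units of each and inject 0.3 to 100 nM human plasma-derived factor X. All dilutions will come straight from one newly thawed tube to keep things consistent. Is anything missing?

Yes, pretreat that tube on Wednesday. It may contain active factor Xa, which upsets SPR on only certain adenovirus types, so identical dilutions could still create false differences. Add GGACK to 125 µM and leave it for 30 minutes on ice to disable Xa covalently. Dialyze cold into HEPES-buffered saline containing 1 mM calcium and 0.5 mM magnesium, recheck the concentration, and use this for every vector. Support for the effect is anecdotal, so I can't predict which of yours is vulnerable. Comparing treated and mock-treated aliquots on fresh surfaces would tell you.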